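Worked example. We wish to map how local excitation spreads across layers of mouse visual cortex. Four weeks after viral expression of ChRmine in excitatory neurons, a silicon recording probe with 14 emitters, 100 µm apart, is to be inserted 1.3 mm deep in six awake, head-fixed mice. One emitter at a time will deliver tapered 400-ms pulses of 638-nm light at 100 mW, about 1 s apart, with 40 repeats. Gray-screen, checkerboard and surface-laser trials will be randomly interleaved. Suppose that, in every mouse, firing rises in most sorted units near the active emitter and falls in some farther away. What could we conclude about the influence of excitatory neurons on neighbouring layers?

Could the light change firing without ChRmine? Local activation of this sensitive opsin needs well under a milliwatt, whereas 100 mW at roughly 40% duty averages 40 mW. That could warm nearby cortex by a few degrees, as a rough estimate, enough to raise or suppress firing. Red light this bright could also reach the retina and drive visual cortex, and would excite ChRmine directly in other layers. Heating would follow the active emitter in every mouse, and none of the interleaved trials isolates it. We should repeat at around 0.1 mW, including opsin-free mice. As designed, we could not attribute the pattern to excitatory neurons influencing neighbouring layers.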